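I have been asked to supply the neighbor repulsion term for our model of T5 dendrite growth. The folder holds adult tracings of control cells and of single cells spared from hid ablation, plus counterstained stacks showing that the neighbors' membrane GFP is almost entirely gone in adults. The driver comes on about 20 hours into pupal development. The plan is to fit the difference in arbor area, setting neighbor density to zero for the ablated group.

That zero needs checking before I fit anything. Killing and clearing pupal neurons with Hid can take days, and about half their membrane signal may persist two days after onset. If my survivors grew among that material, the fit could make repulsion look much too weak. The estimate comes from sparse T4 data, so I need T5 measurements.

I will request ablated and control brains from the start, middle and end of growth. At matched region and depth, I will take R = mean GFP / mean neuropil counterstain for each brain. The fraction remaining is mean R(ablated) / mean R(control) at the same stage. It includes debris, so it is only a proxy for contact.

I also want a driver starting at least 36 hours before growth. Equally empty adult brains would not make the two interchangeable. I will fit tracings from whichever leaves less signal during growth, provided layers and input targeting are intact. Until then, I will label the repulsion term a possible underestimate.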